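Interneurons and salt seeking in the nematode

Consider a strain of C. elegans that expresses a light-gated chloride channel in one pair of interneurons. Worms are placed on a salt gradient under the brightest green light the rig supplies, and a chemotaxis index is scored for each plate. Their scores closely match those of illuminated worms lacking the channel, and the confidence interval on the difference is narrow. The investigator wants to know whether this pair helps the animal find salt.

Repeat the assay in dimmer light before deciding. Use 1, 5, 20 and 100 percent of maximum, measuring irradiance at the agar. At each level, subtract the mean index of equally illuminated control worms, and confirm any difference on fresh plates.

Behavior need not change in proportion to illumination. A silencing phenotype can appear in weak light and vanish in strong light, so the narrow interval describes only the brightness used. The evidence for this comes from a few fly neurons, and the series will show whether it applies to these worms.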